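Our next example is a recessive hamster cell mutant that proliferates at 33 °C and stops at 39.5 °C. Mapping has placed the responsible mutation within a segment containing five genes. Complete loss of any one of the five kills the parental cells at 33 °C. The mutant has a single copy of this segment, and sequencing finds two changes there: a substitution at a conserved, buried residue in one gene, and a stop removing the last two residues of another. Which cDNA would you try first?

Try the gene with the buried substitution. You would give truncations equal priority if the culprit might be a gene that cells need only when hot, because losing it entirely would leave cool cultures healthy. But look at our five genes. Every one is needed at 33 °C, and our mutant grows there, so it cannot be null for any of them. That very late stop must leave a working protein. The familiar explanation, an essential protein destabilized by heat, is the best bet, so go ahead and test for rescue at 39.5 °C.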